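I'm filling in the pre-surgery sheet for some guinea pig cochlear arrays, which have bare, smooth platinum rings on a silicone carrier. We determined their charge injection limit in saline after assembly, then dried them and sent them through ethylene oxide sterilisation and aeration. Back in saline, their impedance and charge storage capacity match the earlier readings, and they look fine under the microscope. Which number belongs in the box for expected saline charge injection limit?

Enter the value you measured after assembly. A replacement baseline is needed when contacts carry a conductive hydrogel such as PEDOT/PVA-taurine, whose injection limit can drop through drying and ethylene oxide exposure while its storage capacity still appears normal. Your rings are bare platinum, so there is no hydrogel for that processing to alter, and your routine checks give no other reason for concern. Write the phase width beside the figure, label it as a saline value and do your usual polarisation check once the array is in the cochlea.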